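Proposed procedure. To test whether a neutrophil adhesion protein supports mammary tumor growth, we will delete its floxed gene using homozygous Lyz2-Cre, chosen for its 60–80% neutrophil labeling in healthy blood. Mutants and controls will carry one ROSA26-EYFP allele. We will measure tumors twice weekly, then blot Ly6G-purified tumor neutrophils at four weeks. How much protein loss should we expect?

Comments. The readout pools cells whose targeting is inferred from a different site. Any that escape an intervention go on contributing normally, pulling the average toward the control. Electroporated mast cells illustrate this: those lacking the plasmid keep secreting and mask the introduced gene's effect on the well.

Here, neutrophils with an intact gene would supply both the band and the function. Protein loss could be modest and growth unchanged, leading us to dismiss a protein that matters.

Do not promise a 60–80% reduction. Within mammary tumors, this driver can label as few as a fifth of neutrophils and half of monocytes and macrophages, even when homozygous. If deletion tracks labeling, only about a fifth of the protein might disappear. However, findings differ among laboratories, and it is unknown whether dark cells are unrecombined or merely dim. Add these steps.

1. At four weeks, measure EYFP within surface-gated tumor populations against a Cre-negative tumor-bearing control.
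2. Include blood and lung, looking for nearly complete alveolar macrophage labeling.
3. Sort positive and negative tumor neutrophils, and test recombination at both loci.
4. Blot reporter-positive neutrophils from mutants and controls matched for Cre and reporter copies.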